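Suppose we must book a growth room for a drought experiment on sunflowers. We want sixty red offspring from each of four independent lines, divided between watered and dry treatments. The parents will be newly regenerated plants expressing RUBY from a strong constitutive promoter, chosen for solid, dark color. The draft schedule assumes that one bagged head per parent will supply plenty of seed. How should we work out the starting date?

Measure filled seed from the parents' first flowering before committing to a date. The reason follows from how a usable seedling arises. A parent must survive to bloom, a floret must set seed, that seed must germinate, and the seedling must be red and live to treatment age.

For a surviving parent with F florets, call those last three fractions s, g and r. The expected supply is N = F × s × g × r, so sixty plants require F = 60 / (s × g × r).

The draft assumes a normal value of s, which appearance cannot establish. Solid red lettuce primary transformants can thrive and make yellow pollen yet set almost no selfed seed, conceivably through the metabolic demands of the pigment. They fail as pollen donors but set seed with wild-type pollen. Sunflower need not share either the problem or its size, so each term must come from these plants.

1. Keep paler and patchy regenerants, record survival, and sow wild types to bloom at the same time.
2. On a few dark and green plants, compare selfing with wild-type pollination. In lettuce this takes about ten heads per treatment per plant. For single-headed sunflowers, use marked sectors with counted florets, apply pollen carefully, and bag the heads between visits.
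3. Give the remaining florets of dark plants wild-type pollen as a precaution, since their flowering will end before the answer arrives.
4. At maturity, divide filled seeds by treated florets to obtain s for each treatment.
5. Sow a sample, allowing for dormancy, to estimate g and r. Keep crossed and selfed families separate.
6. Calculate N. If, for illustration, g were 0.8 and r were 0.5, you would need 150 filled seeds left per line.

Book the room once four lines can each supply sixty comparable plants with some to spare. If they fall short, schedule a generation of seed increase first.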